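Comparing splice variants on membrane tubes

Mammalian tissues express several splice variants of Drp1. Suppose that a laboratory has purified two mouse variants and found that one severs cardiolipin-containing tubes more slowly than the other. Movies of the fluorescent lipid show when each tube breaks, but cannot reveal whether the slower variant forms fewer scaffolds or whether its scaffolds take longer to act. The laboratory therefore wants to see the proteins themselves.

Each fluorescent variant must first be tested without unlabeled protein, which can sever tubes on behalf of an inactive probe. Otherwise, labeling damage may pass for a splicing effect.

Measure GTP hydrolysis by each probe and its untagged parent, with and without liposomes containing 25 mol% cardiolipin. Stimulation equals the rate with liposomes divided by the rate without. Reject a probe whose ratio falls to about one, and compare absolute rates too. Next, incubate the probe alone with tubes for ten minutes and verify that it stays bound after washing.

Human isoform 3 offers a starting point. Alexa 488 maleimide, used in tenfold excess for an hour at room temperature, virtually destroys stimulation. BODIPY-FL iodoacetamide can retain it but may promote aggregation. GFP is detrimental at both termini, and the better position is disputed. One usable combination is a C-terminal monomeric EGFP fusion mixed 1:1 with untagged protein.

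Because findings differ among laboratories, compare probes for each variant under your own conditions. Finally, check each mixture's cutting against untagged protein at matched tube radii.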